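"The enzyme recovered on dilution, so the inhibitor is reversible." That can be too hasty. Some inhibitors wash off after one hour but hold fast after twelve, probably because a permanent bond is slow to form.

Neuroscientists can be equally hasty. Reduce the protein DPP6 in cultured cerebellar neurons, and early recordings understate the electrical effect seen after two weeks, probably because the cells are immature. Both verdicts arrive before the effect does.

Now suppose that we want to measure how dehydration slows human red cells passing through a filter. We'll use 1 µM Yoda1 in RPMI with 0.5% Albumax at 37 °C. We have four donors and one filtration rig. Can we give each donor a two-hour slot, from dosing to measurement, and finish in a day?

Notice that the timetable decides how long the biology gets, and anything slower will register as nothing. Our slot is the brief inhibitor incubation, or the young culture. We would filter cells before they had measurably dehydrated, and might conclude that hydration hardly matters.

Thirty minutes is enough for this dose in saline with 2 mM calcium. In RPMI/Albumax, probably because it has less calcium, osmotic fragility matches vehicle through roughly 3 hours and shifts at about 6.

So book two days and stagger the dosing. Measure filtration and fragility at 0.5, 3, 6 and 24 hours against donor-matched vehicle, and give each donor a 30-minute saline positive control.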